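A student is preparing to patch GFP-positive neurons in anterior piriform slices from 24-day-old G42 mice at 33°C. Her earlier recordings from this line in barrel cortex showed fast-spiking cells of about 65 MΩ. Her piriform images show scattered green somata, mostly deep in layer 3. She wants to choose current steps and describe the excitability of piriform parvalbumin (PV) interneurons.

**1. Can she simply widen her barrel cortex ranges?**

No. G42 labels a subset of interneurons, and sparse, deep labeling warns that the subset may be a different cell type here. She should expect strongly adapting cells of roughly 450 MΩ, with 1 ms spike half-widths and maximum rates near 70 Hz. Local PV-Cre cells, in contrast, are fast-spiking. These estimates rest on limited juvenile data, so she should check them in her first recordings.

**2. How large should her steps be?**

Current equals the desired voltage change divided by input resistance, so 4.5 mV at 450 MΩ takes only 10 pA. She should use 5–10 pA increments for passive properties and 10 pA near rheobase.

**3. How can she tell whether these cells represent PV interneurons?**

She should patch neocortical G42 cells in the same slices, where normal fast spiking argues against poor technique. She should also record piriform PV-Cre cells, z-score the intrinsic properties, cluster with Ward's method and stain for PV. If piriform G42 cells cluster apart, her PV description should come from PV-Cre.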